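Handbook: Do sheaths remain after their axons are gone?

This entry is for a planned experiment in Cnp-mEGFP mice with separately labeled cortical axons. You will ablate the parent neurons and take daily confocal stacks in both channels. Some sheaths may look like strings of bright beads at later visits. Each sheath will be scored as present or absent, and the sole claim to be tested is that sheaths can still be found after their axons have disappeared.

Ordinary confocal imaging is right for this job. Dim membrane between bright pieces causes trouble when remaining length is measured, because anything undetected is subtracted as lost myelin. Your claim concerns presence alone, and missed membrane can only make persistence look shorter than it is.

1. Record each sheath and its axon before ablation, together with nearby landmarks. These let you recognize the same sheath once its appearance changes.
2. Revisit the field with your usual settings and note the first session at which the axon is gone. This gives a conservative starting point.
3. Score the sheath as present whenever its EGFP is identifiable along the original path. Beads qualify whether or not they are joined, so the spaces between them need no extra imaging.
4. Judge by EGFP even if you also collect reflectance. Reflectance drops most steeply on the first day, while the membrane label persists.
5. For every sheath still visible after its axon has gone, conclude that it outlasted the axon by at least the interval you observed.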